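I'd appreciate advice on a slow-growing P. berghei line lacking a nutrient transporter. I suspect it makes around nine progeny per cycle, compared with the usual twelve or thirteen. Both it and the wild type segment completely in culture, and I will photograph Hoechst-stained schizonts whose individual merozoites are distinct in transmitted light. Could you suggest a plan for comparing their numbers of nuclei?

Counting Hoechst foci as nuclei will work here. The count needs more care in schizonts that arrest before forming merozoites, such as those of the pbsip2 conditional knockout, where foci can greatly exceed the nuclei seen with Giemsa. Your cells will have finished segmenting, so each merozoite holds a single nucleus with a single genome.

Grow the two synchronized lines in parallel, allowing each to reach maturity. Stain with Hoechst 33342 at 1 µg/ml in PBS for ten minutes at 37°C. Select segmented, unruptured schizonts in transmitted light, as you intend, and then image through the depth of each cell so that overlapping merozoites are not missed.

Hide the line names before counting. Begin with 100 schizonts per line in each of three independent experiments, and keep the exact count for every cell so that you can show the distributions and compare the experiment means.

There is no need for parallel Giemsa counts or an envelope marker. Go ahead with Hoechst, and report the result as nuclei per segmented schizont.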